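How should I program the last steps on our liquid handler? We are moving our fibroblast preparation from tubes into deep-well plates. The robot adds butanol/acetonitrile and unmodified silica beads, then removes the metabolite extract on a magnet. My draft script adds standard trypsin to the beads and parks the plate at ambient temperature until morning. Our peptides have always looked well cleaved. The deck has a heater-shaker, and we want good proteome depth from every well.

Replace the parking step with an hour on the heater-shaker at 60 °C and 1,000 rpm, with the plate sealed. Use rapid digestion buffer and heat-stable rapid trypsin at 1:25 enzyme:protein, since your usual enzyme may not survive the heat.

Your draft risks losing about a fifth of the identifiable proteins. Well-cleaved peptides cannot reassure you, because only material released from the beads gets scored. Support for this switch is limited, so give each program four matched wells on separate plates and compare protein counts and sequence coverage.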